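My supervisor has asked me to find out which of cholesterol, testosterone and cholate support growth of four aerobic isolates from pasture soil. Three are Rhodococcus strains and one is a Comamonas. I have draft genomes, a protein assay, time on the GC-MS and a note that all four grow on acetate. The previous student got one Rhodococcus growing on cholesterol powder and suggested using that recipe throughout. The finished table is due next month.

That recipe is proven for just one of my twelve pairs. Even the same Rhodococcus might need a carrier for testosterone, although testosterone is more soluble. I can start with powder, but I must budget for repeating every failure with methyl-β-cyclodextrin and separately with tyloxapol, since either could be the only one that works.

I'll use 1 mM steroid and try 1% cyclodextrin and 0.1% tyloxapol, checking tolerance on acetate first. Each condition gets a steroid-free culture and an uninoculated steroid flask. Subtracting the former's protein gives net growth. Whole-culture extracts give removal, as 1 − (steroid in culture ÷ steroid in uninoculated flask), and reveal metabolites.

Whatever stays negative goes through all three conditions again with acetate, regardless of its genome. I most expect carrier effects for the rhodococci on cholesterol and testosterone, though that rests on thin evidence.

Reproducible growth plus removal in any acetate-free condition will count as sole-carbon use. I'll list removal alone and metabolite accumulation separately, put conditions beside everything, and mark the rest "not detected."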